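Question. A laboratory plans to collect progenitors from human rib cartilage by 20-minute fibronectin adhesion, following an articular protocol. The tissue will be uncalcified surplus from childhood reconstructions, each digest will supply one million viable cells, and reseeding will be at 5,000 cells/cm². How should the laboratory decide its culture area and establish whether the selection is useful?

Model answer. Mineral often hinders rib digestion, but this tissue is uncalcified. The real uncertainty comes from using a general cell function to isolate a rare cell type in an unfamiliar source. Recovery reflects how many cells have the function, however few are of the desired type.

Ordinary cartilage cells can bind fibronectin, so neither progenitor frequency, near 1%, nor articular attachment, near 10%, is a safe guide. Both could leave the laboratory short of flasks and overconfident about purity.

Human nasal septum shows the risk. About half its fresh cells can attach, and after culture they resemble unattached and unsorted cells in stem cell markers and growth, without a demonstrated matrix advantage over unsorted cells. Results vary among laboratories, and rib must be checked in its own right.

As a provisional allowance, 70% attachment would need 140 cm², or two T75 flasks, with more for controls. Actual area should follow from input minus the cells in supernatant and washes, checked microscopically. Usefulness should be judged by three-dimensional matrix production in attached, unattached and unsorted cells from several donors at equal passage. Since septal findings conflict on collagen and on unattached cells' multipotency, all three also need collagen I and II measurements and three-lineage differentiation.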